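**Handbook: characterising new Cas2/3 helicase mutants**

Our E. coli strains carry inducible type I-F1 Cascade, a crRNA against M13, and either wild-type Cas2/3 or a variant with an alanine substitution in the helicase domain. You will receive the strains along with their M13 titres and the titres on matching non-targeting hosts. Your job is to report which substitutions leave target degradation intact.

1. Titre M13 on hosts expressing the crRNA alone, with Cas2/3, with Cascade, and with both. Cascade can suppress M13 unaided. If it matches the complete system, the mutant titres say nothing about degradation. Non-targeting hosts miss this because they lose binding too.

2. Clone the full-length, fully matched protospacer and its PAM into a multicopy plasmid. Efficient interference against this target needs Cas2/3.

3. Transform every strain, including wild type and Cascade alone, with target and non-target plasmids separately. Plate serial dilutions with inducer and selection for all plasmids, so that survivors must keep the system.

4. Divide non-target by target colonies per microgram. Run at least three independent experiments, because the gap between wild type and Cascade alone must clearly exceed the scatter.

5. Credit each mutant only with interference above Cascade alone. This comparison matters most, since Cascade also lowers colony counts markedly and would make a dead enzyme look partly active.

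6. Confirm with purified proteins, because colonies are indirect evidence. Look for ATP-dependent target degradation while non-target DNA stays intact.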